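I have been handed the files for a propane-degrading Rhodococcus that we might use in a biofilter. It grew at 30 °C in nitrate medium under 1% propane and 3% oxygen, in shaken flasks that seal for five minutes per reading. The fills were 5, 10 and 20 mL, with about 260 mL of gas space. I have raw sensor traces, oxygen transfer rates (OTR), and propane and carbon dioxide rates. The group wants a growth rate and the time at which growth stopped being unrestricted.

My first instinct is to find the corner and fit everything before it, but that habit comes from air. At 3% oxygen, I should expect a shoulder lasting hours. Headspace oxygen falls during closures and sinks further as respiration rises, so the driving force weakens just as demand grows. Picking the plateau would make my answer hours late.

First, I will estimate the ceiling as kLa × C*, the transfer coefficient times the oxygen saturation concentration for this feed. That is about a seventh of the air value. I will sketch a slow approach and allow for a slightly lower plateau.

Next, I need the fraction lost per closure, which is OTR × liquid volume × closure time × RT / (oxygen partial pressure × gas volume). Supposing 0.010 mol/L/h in 0.010 L for 0.083 h, with RT at 25.2 L·bar/mol, 0.03 bar and 0.26 L, I get nearly 3%. I will look for those dips and for drift across cycles. Even small dips would not promise a corner.

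Then comes the step that matters most. I will plot ln(OTR) against time and fit only the straight stretch. Its slope is my growth rate, and its end is the time they want. Shoulder points would drag the slope down.

If oxygen transfer is the limit, the 20 mL flasks should slow first and plateau lowest. Propane is an unlikely limit if its uptake stays well below its own transfer capacity. I will also see whether oxygen consumed and carbon dioxide formed per mole of propane shift at the bend. Nitrate exhaustion could mimic these changes, so I will request a run with extra nitrate and see whether the bend moves.

The evidence for this shape is narrow and comes from methane cultures. I will call depletion a likely contributor, since oxygen affinity could also matter.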